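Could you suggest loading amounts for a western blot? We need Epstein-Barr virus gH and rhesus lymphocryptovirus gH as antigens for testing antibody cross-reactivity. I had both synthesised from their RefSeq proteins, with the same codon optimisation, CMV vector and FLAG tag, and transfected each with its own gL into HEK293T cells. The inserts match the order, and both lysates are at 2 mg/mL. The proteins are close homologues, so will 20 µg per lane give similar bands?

Most people would load equal amounts, then add more of whichever lysate looks faint. Expect a much weaker rhesus band, for a reason that extra lysate cannot repair. Its RefSeq gene has three surplus bases near codon 614, probably from an assembly error. The protein remains full length, but gains a residue, loses a cysteine, acquires a proline and expresses very poorly. Your insert check only confirmed that this was copied faithfully.

1. Obtain the independent long-read sequence of the same strain. The submission behind RefSeq does not count.
2. Align both translations with several gH homologues and inspect every difference, especially around 614. Check your Epstein-Barr reference too.
3. Rebuild the rhesus construct with the resequenced segment, changing nothing else.
4. Express old rhesus, corrected rhesus and Epstein-Barr gH, each with gL.
5. Load 20, 10 and 5 µg of each, and normalise unsaturated bands to total protein.

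Recovery would show that this segment explains the deficit. There is no established fold change, and a species difference may remain, so choose your final loading from that blot.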